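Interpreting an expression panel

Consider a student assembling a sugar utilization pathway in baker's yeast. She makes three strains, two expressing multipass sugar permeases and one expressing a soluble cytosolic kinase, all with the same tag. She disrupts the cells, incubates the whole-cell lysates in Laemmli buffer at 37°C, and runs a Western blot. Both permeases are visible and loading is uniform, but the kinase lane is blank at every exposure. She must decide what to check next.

The next step depends on which protein is missing. When a very hydrophobic multipass protein gives no signal, even incubation at 37°C may be responsible, and fresh material should be tried at room temperature first. Here the missing protein is a soluble enzyme. Such proteins generally tolerate warming, and indeed boiling, in SDS, so a cooler preparation is not called for.

Routine troubleshooting therefore applies. The permease bands show that the antibody and detection reagents work. The student should stain the membrane to confirm transfer around the kinase's predicted mass, then verify the promoter, coding sequence and tag junction by sequencing. She should also confirm that the culture received the correct selection and any required inducer.

Next, she should blot several independent transformants beside an untagged strain, using protease inhibitors and the standard five minutes at 95°C for these kinase samples. If all remain negative, measuring the transcript helps separate a transcription failure from poor translation or rapid degradation. In the meantime, she can reasonably report the kinase as not detected.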